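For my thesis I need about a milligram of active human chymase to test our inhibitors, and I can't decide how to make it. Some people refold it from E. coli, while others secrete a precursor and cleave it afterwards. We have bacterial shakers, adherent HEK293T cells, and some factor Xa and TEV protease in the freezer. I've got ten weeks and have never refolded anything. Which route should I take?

I'd secrete a precursor from your HEK293T cells and buy enterokinase to activate it. The cells handle chymase's three disulfides, whereas finding refolding conditions could take most of your ten weeks.

Chymase needs its exact mature N-terminal isoleucine to become active. TEV cuts poorly before isoleucine, so skip it. Factor Xa can leave the right end and is worth trying with a parallel construct, although it sometimes cuts elsewhere. Order both constructs now, with a signal peptide, His tag and cleavage site directly before the mature chain, omitting chymase's native propeptide. In the factor Xa version, I'd keep the acidic enterokinase segment (DDDDK) just upstream of the Xa site (IEGR). It can help related zymogens express in an activatable form, and it comes off with the cut. The benefit is uncertain for chymase, so choose between the constructs on pilot yield and activity per milligram.

By week three, test expression and activation at small scale. Then transfect 15 cm dishes at about 80% confluence with 25 µg DNA and 75 µg PEI each, change to serum-free medium the next day, and collect on days three and six. Budget for one to two litres until the pilot gives you a real yield. Chymase is basic and sticks to cells, so check a high-salt cell wash too.

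Dialyse the medium and purify on nickel at pH 8 in 0.5 M NaCl. Lower the salt to about 150 mM, add 2 mM calcium, and titrate the activating enzyme overnight at room temperature. Separate the products on heparin with a gradient up to 2 M NaCl, then freeze aliquots in high salt with 10% glycerol. Check activity with a standard chromogenic chymase substrate and confirm that chymostatin blocks it. Aim to finish by week seven, leaving time for a repeat.

If the pilot gives under about 0.5 mg per litre, move to a core facility's Expi293 or insect cells. I'd choose refolding only if someone nearby has a working chymase protocol and can teach you.

Also check whether you really need a milligram. At 5 nM in 100 µL, each well uses about 15 ng, so 50 µg of commercial enzyme covers roughly 3,000 wells. Unless you're doing structural work, buying it may be enough.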